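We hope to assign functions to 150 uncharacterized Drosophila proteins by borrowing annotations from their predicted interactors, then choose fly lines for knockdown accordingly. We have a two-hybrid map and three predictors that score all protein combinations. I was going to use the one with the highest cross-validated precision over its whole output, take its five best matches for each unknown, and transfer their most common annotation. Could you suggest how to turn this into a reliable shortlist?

Revisit the choice of predictor before transferring anything. Your annotations must come from other proteins, but overall precision also rewards predicting that a protein binds itself. Such interactions are much denser than the rest, so your winner may excel at predictions that give an unknown protein no annotation at all.

Count the self-pairs among each model's leading predictions and held-out hits. Next, exclude self-pairs and training pairs from the candidates, and take self-interactions out of the held-out set. Draw new top lists of equal length and choose by their precision and precision-recall area. Keep homodimer performance as a separate result. Merely deleting self-matches from the original winner's output could leave you using the weakest partner finder.

Check the chosen model against a degree-product baseline, especially for poorly connected proteins, or your unknowns may all inherit the functions of a few hubs. Then take five matches per protein, excluding it from its own row. Test the pairs behind your shortlist alongside positive and random reference pairs before committing to the fly work.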